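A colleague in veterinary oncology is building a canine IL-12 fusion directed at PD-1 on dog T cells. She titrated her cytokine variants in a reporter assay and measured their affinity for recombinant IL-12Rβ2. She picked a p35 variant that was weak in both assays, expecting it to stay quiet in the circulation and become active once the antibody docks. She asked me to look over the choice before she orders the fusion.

A cytokine can bind one isolated receptor chain poorly and still bind cells well, because the other chain holds it there. IL-12 probably attaches through p40 and IL-12Rβ1, then recruits IL-12Rβ2 through p35. An antibody can replace lost attachment, but adds little to a variant that is already attached. Neither of her assays shows which kind she has.

I advised her to postpone the order and titrate tagged variants and wild type, without the antibody, on cells carrying both canine chains. She can start at 10 pM to 1 µM, read binding by flow cytometry, subtract receptor-negative background, and confirm on activated dog T cells. She should advance variants that have largely lost cell binding yet still signal at high concentrations, looking first at p40. If her favorite binds normally, it should move down the queue.

The supporting evidence covers only a few mouse and human designs, so she should measure rescue herself. Dividing an irrelevant-antibody fusion's EC50 by the targeted fusion's EC50 should give well above one on PD-1-positive cells and about one on negative cells.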